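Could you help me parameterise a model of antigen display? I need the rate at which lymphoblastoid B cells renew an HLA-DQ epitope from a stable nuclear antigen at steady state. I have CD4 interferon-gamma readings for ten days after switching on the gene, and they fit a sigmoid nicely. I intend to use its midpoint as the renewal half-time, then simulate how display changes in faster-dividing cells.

That midpoint includes antigen build-up, potentially adding days. Fit recovery in cells that already present instead.

Strip PBS-washed cells for 20 minutes on ice in 0.131 M citric acid/0.066 M Na2HPO4, pH 3.1. At this exposure, class II recognition can disappear while the cells survive. Neutralise, wash and reculture. Fix samples immediately, throughout day one and on subsequent days, then assay below saturation.

Fit (stripped − background)/(unstripped − background), with antigen-negative cells as background. Confirm a near-zero start, viability and presentation of added peptide. Your parameter will describe recognition rather than molecule counts.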